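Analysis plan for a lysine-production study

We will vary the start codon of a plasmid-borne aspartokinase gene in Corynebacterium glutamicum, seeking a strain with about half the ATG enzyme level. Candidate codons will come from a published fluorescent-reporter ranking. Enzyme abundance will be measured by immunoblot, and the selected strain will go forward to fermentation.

Published strengths will not substitute for aspartokinase measurements, because start-codon strengths differ among plasmid reporters in E. coli, even behind identical upstream DNA. To check transfer in Corynebacterium, we will assay ATG, TTG, GTG, CAA and TAA starts, using three sequenced clones each at one growth phase, and normalize to ATG. Substantial CAA or TAA signal will flag a possible second start. Agreement with the ranking will permit shortlisting from it. Otherwise, we will first try screening a randomized start, an approach unproven in this organism. Only a clone measured near half will advance.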